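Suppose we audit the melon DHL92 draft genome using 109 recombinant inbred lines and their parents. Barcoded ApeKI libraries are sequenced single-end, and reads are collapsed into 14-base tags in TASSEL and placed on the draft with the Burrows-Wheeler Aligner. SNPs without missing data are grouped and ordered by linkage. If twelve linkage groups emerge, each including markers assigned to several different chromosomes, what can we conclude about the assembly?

This kind of audit depends on each tag having one identifiable home in the genome. The standard TASSEL pipeline was built around tags of about 64 bases, which are usually unique outside repeats, even in maize. Your 14-base tags lack that property.

There are about 268 million possible 14-mers, while a melon draft of roughly 350 Mb offers about 700 million positions across both strands. A typical tag therefore has roughly two or three exact matches by chance alone, before we consider repeats or biased base composition. Allowing the one mismatch needed to align a SNP allele adds 42 alternative sequences and roughly a hundred more candidate sites. A tag carrying the non-reference allele will usually match somewhere else perfectly, and the aligner will prefer that to its true location. Keeping only unique best hits would not remove those errors. Misplacement should be common here, easily enough to put several chromosome labels in every group.

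Recovering twelve linkage groups does not validate the placements. Linkage comes from segregation among the lines, so a marker that tracks one real locus joins the correct group whatever address the aligner gives it. Short tags will also merge unrelated loci into false SNPs. Many of those will fail to map, but requiring complete data does not exclude them, and may favour them because their reads are pooled.

You therefore cannot conclude that the draft is misassembled, because this pipeline would be expected to give mixed groups even with a perfect assembly. Rebuild the tags from the raw reads at 64 bases or more, keep confident unique alignments, and repeat the SNP calling and mapping. Real assembly errors should then appear as runs of adjacent markers on a scaffold that consistently link to another chromosome, whereas scattered single disagreements would still suggest misplaced tags.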